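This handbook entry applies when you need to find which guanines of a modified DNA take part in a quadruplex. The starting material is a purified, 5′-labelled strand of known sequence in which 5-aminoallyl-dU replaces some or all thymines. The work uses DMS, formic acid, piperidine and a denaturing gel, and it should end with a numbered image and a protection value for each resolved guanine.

1. Predict the bands with aminoallyl-dU (X) included. Expect A+G+X from formic acid and G+X from DMS, because X cleaves in both after piperidine. This step matters most, since every overlooked X displaces later assignments by one purine or guanine toward the 3′ end. Cleavage at residue n leaves n−1 labelled nucleotides.

2. Anneal matched portions in 50 mM potassium chloride and 50 mM lithium chloride. Lithium disfavours quadruplexes and supplies the reference.

3. In a fume hood, treat with about 1% DMS for two minutes at room temperature. Adjust exposure to leave most strands uncut, since repeated cutting favours short fragments. Quench, precipitate, and heat in 1 M piperidine at 90 °C for 30 minutes to break the backbone.

4. Load a formic acid ladder of the same modified strand so that mobilities match. Include untreated and piperidine-only samples to reveal background breakage. An X band with piperidine alone shows that cleavage there needs neither DMS nor acid, but a clean control does not exclude X bands elsewhere.

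5. Number from a distinctive cluster, because small fragments are easily lost. Assign bands strong only in the ladder to A. Resolve those shared with the lithium lane into G or X by sequence.

6. Count the resolved ladder bands to catch slips. They should equal the total of A, G and X, with gaps at C and ordinary T.

7. Subtract background and normalise to lane totals to correct for loading. Calculate guanine protection as 1 − (potassium intensity / lithium intensity). Record X separately, as it says nothing about guanine N7.

8. Verify uncertain patterns with a thymine version, especially for chemically synthesised DNA. Evidence for X cleavage is sparse, and its mechanism and relative strength are unknown. Do not assume that conjugated aminoallyl groups or other C5 modifications behave likewise.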